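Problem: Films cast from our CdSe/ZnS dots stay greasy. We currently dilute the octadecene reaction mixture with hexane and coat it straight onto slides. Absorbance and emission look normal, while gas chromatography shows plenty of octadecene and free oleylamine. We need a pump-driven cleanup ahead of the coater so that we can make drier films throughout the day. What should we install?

Remedy: Install a column of nonporous, octadecyl-silanized glass beads (70–110 μm), and feed the undiluted crude into it alongside methanol. The loading solvent is the critical choice. Oil and methanol stay separate, so the oil spreads on the beads and anchors the dots. Borrowing ethanol from a centrifuge recipe leaves less oil on the packing and makes clumps that cannot attach unaided, so less product reaches your coater.

1. Confirm under ultraviolet light that beads shaken with crude and methanol acquire a fluorescent coating.
2. Measure VE, the volume needed to flush out 99.5% of a dye pulse.
3. Prime with methanol, then load 2 mL of crude per 24 mL column, together with methanol.
4. Rinse with about 2 VE of methanol, followed by about 0.5 VE of ethanol, the stronger extractant. Stop the ethanol early if the outlet glows.
5. Release the dots with hexane.

Expect purity comparable to a single precipitation. Whether that suffices for coating is untested, so repeat the chromatography and cast one slide first.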